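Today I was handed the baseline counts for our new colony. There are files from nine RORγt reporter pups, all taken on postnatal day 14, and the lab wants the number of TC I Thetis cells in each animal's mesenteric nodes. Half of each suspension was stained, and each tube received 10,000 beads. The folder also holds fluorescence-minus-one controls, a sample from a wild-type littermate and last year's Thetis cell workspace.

I am tempted to reuse the workspace, but it starts from RORγt+ cells. TC I have the weakest RORγt expression of the four subsets, so I would end up reporting little more than half of them. I need a definition that does not depend on the reporter.

From live CD45+ singlets, I will remove lineage-positive cells and then CXCR6+ cells, which disposes of lymphoid tissue inducers. Next I will take MHCII-high cells, using the position of reporter-positive TC I to guide that boundary. Everything there that exceeds the NCAM1 fluorescence-minus-one threshold counts as TC I.

For these tubes, the total is gated events × (10,000 ÷ beads acquired) ÷ 0.5.

Only then will I open the reporter channel, with the wild-type littermate defining background. I expect around 50–60% of the cells to be positive, although that guide comes from a single reporter and ours may differ. A value near 100% would send me looking for a surviving RORγt parent gate. My table will give each pup's total and its positive and negative fractions.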